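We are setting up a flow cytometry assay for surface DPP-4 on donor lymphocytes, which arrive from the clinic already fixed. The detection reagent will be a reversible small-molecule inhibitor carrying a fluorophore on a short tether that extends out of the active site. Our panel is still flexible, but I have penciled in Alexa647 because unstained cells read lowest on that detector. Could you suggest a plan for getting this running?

Pick the fluorophore by how well the conjugate binds, then build the panel around it. On a ligand this small, the dye can change potency a hundredfold despite an exposed tether, and a weak binder is easily lost during washes.

Begin with Alexa488, adding an Alexa647 version if you can afford both. Favoring the rhodamine is only a lead borrowed from BACE1 probes, so compare each with the parent in one DPP-4 inhibition assay. Then titrate on lymphocytes fixed exactly as the clinic does it, with and without unlabeled competitor. Good staining of fresh cells does not establish that fixed ones will stain.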